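Inhibiting glycolysis in neurons without killing them requires choosing a glucose concentration. Low glucose appears harmless when tried alone, but survival worsens at those levels once the inhibitor 2-deoxyglucose is present in fixed proportion. Possibly too little fuel then gets through.

Assessing flight in dormant darkling beetles holds a comparable trap. Thrown upward, they may do nothing, but marooned on wet earthenware they fly, probably to escape the damp. In each case, a requirement or ability stays hidden until circumstances press on it.

Worked case

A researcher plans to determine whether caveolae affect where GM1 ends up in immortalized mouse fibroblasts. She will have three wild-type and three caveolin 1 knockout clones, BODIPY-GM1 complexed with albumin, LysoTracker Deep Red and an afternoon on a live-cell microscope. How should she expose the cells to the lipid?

Exposure decides whether the sorting system is pressed at all. A brief pulse corresponds to glucose without inhibitor, or the thrown beetle, and lipid excess to the inhibitor or the wet surface. As caveolae bud slowly, other pathways probably dominate the first minutes, and a pulse would invite the conclusion that caveolae contribute nothing.

Missorting can instead become visible after sustained loading. She should incubate with 5 µM probe for 3 hours at 37 °C, wash, and chase for 1 hour, adding 20 nM LysoTracker late in the chase. For each cell, she divides background-corrected probe intensity within lysosomes by the whole-cell total. Since laboratories have not all obtained the same result, she must verify the effect across her clones: the fraction should be higher in loaded knockouts, but similar between genotypes in parallel 15-minute controls.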